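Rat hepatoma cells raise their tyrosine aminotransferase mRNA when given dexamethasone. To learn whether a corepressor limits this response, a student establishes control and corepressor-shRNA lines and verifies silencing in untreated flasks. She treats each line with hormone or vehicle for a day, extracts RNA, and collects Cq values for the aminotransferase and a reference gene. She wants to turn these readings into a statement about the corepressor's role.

Measure the corepressor transcript at harvest in all four groups. Its abundance reflects synthesis and removal, including hairpin-directed removal that controls lack. A stimulus could therefore restore it in knockdown cells alone.

Because each PCR cycle roughly doubles the product, normalized abundance is proportional to 2^−ΔCq, where ΔCq is target minus reference. Dividing knockdown by control gives R = 2^−(ΔCq_knockdown − ΔCq_control) for each treatment. As stimulated R approaches 1, the contrast being tested disappears, so a null is inconclusive and calls for a knockout. Whether dexamethasone does this must be checked.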